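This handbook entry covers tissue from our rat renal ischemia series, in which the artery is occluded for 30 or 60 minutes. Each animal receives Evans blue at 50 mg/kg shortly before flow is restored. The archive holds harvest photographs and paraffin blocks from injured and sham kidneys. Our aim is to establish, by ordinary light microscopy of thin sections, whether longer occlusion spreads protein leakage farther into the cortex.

Counting blue tubules is the usual approach, but leaked dye can be invisible in thin sections even from dark blue kidneys.

1. Immunostain for albumin to reveal the leaked protein itself. Quench peroxidase and include no-primary controls, because hemoglobin mimics staining.
2. Report the percentage of tubules with luminal or diffuse cytoplasmic staining by zone. Exclude vessels and small droplets, which normally contain albumin.
3. Reserve the dye for gross leak and reflow, since blue red cells mark blood arriving after injection.
4. Compare adjacent unstained sections, because evidence for this mismatch is limited.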